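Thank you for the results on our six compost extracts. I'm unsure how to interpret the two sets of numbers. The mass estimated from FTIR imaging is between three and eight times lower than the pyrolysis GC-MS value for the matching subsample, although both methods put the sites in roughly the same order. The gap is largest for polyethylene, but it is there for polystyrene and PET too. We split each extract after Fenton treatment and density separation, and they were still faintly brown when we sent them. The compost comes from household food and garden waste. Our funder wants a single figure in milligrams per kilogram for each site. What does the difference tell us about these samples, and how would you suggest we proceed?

The likeliest explanation is that leftover organic matter is inflating the pyrolysis values while FTIR underestimates the mass. The site ranking is therefore more secure than either set of numbers.

The brown colour suggests incomplete digestion, and food fats and plant waxes yield the same alkenes used to quantify polyethylene. Natural matter can also interfere with polystyrene and PET if the markers are styrene and benzoic acid. FTIR, meanwhile, misses particles below roughly 10 to 20 µm, overlooks coated or black ones, and has to assume their thickness. It can also undersize particles when weak spectra at their edges go unassigned, though this doesn't happen with every setup. Uneven splitting would give differences in both directions.

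I suggest we first recheck the existing data using more selective markers, such as long alkadienes for polyethylene and the styrene trimer for polystyrene. We should also overlay the FTIR maps on the optical images and, if edges are missing, recalculate mass from the optical outlines of confirmed particles. Then send any remaining extract from two contrasting sites, so we can compare pyrolysis before and after further oxidation and a cold ethanol and hexane wash, with a blank and a spiked control. A substantial fall with good spike recovery would confirm interference. If the values hold, analysing the fraction below 20 µm would show whether fine particles explain the gap.

For the funder, report the verified pyrolysis total per kilogram of dry compost, stating the polymers and size range, and don't average the methods. If the deadline comes first, label the current pyrolysis figures as provisional and probably high.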